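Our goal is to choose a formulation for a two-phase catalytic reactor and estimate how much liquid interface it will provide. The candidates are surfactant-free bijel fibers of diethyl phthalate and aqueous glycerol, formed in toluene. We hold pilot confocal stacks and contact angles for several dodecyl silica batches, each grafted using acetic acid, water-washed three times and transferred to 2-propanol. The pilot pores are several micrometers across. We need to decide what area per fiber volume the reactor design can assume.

We will fix the particles' final aqueous pH before estimating area. Three washes leave the dispersion near pH 3, and the resulting low ionization carries into alcohol. Raising it to pH 7–8 can refine domains roughly tenfold, so the pilot images could understate the attainable area by a similar factor. Contact angles barely register this difference, and arguments from adsorption barriers predict the opposite trend.

1. We will calculate moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. For 140 m²/g and 4 silanols/nm² (4 × 10¹⁸ per m²), 13% requires 0.12 mmol/g. We will graft 20–30 nm silica to 13% and 17% in ethanol, water and acetic acid at 70 °C.

2. After three water washes, we will divide each batch, leave one portion unadjusted, and bring the others to measured pH values of 7 and 8 with 0.1 M NaOH. We will avoid overshooting because silica dissolves above pH 10. The leading candidates are 13% at pH 8 and 17% at pH 7.

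3. Each portion will be centrifuged and redispersed twice in 2-propanol, finishing at 30–40 wt%. Adjusted particles should stay near their primary size and show modestly more negative electrophoretic mobility.

4. We will prepare near-critical precursors with 16 wt% particles, using about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and extrude them into toluene.

5. For confocal imaging only, samples will go into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide, since plain hexane can disintegrate them.

6. We will measure pores and interfacial area from center to edge, including water cavities, and weight each radial shell by its volume. The design will use the continuous network with the greatest reproducible area.

These starting values rest on one silica and liquid system, and the mechanism is unconfirmed. We will repeat the grid if the reactor requires other liquids.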